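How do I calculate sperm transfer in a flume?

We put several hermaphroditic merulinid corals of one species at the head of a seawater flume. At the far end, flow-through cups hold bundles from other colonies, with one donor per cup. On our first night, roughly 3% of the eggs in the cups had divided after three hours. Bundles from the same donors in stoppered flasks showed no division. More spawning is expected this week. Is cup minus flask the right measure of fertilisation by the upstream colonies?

No, because that difference could consist entirely of self-fertilised eggs. Every bundle brings its own sperm into the cup, whereas upstream sperm may never arrive in useful amounts. In a species that can self, only the offspring's genotypes tell you which sperm succeeded.

Negative flasks are weak reassurance. Self-compatibility may vary among colonies, and selfing can be nearly absent at three hours yet appreciable by six. The evidence for this lag is thin, so test it in your next run.

1. Keep donors separate, take tissue from every colony, and log spawning nights and times. Only colonies that spawn together are plausible mates.
2. Give each cup a sealed flask from the same donor. Also hold washed, sperm-free eggs to detect parthenogenesis.
3. Score all vessels at about three and six hours, recording stages. If first cleavage takes one to two hours, a two-cell embryo at six hours was fertilised at four to five. If outside sperm were excluded well before then, suspect selfing.
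4. Separate embryos by the four-cell stage, since later ones fragment easily. Rear them for about 36 hours, then genotype larvae and adults at several hundred filtered SNPs. This is the essential step.
5. Assign fathers with selfing enabled and the mother among the candidates. Allow for genotyping error and unsampled fathers, compare CERVUS with COLONY, and validate on known crosses.
6. Inspect the alleles. Outcrossed larvae carry some that their mother lacks. Selfed larvae carry only hers and keep about half her heterozygous loci, while mitotic clones keep nearly all. Sperm-triggered meiotic parthenogenesis remains difficult to exclude.
7. Multiply total fertilisation by the outcrossed fraction. If none of n larvae is outcrossed, that fraction's 95% upper limit is roughly 3/n, which is optimistic with few donors.

If you cannot genotype, present 3% as the most that upstream colonies could have contributed, and say that it might all be selfing.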